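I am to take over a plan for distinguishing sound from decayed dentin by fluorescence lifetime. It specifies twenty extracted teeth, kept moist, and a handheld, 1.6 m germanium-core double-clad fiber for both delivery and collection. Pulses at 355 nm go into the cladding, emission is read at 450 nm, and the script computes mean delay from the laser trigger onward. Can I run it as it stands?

The script assumes that everything in the band comes from the specimen. Wherever a second emitter is illuminated, the result becomes a blend reported under one name. I remember that protein emission assigned to tryptophan can include other light, probably from ionized tyrosine, making a buried residue seem exposed.

My second emitter is the fiber. If it supplies a tenth of the light, I lose about 1.6 ns. Worse, its share will grow whenever my hand draws back, so distance could look like disease.

Fortunately, such fiber is known to fluoresce chiefly where the light is launched, with little from the remaining length. The tooth's pulse should follow that burst after a 16 ns round trip. Before starting, I will compare saline with a tooth and make the script begin in the gap, retaining the full rising edge and five to seven lifetimes. Then I will calibrate with a known dye, and check that gated saline is flat and that the lifetime holds steady as I withdraw the tip.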